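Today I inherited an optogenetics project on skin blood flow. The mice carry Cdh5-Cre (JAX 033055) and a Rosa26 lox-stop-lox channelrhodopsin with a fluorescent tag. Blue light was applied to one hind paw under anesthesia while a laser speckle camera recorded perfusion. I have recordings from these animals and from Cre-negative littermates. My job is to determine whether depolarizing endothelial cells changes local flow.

The illuminated paw contains endings of lumbar dorsal root neurons, and this particular driver recombines in nearly all of those cells, as it does in nodose neurons. A fleeting burst of embryonic Cdh5 activity is the probable reason. I should assume that the light excites sensory fibers, which can release vasodilators themselves. Cre-negative controls cannot separate the two routes because they lack the channel in both cell types.

I need to check our cross, since the evidence involves only one Rosa26 allele. I will stain lumbar ganglia from several unstimulated adults for NeuN and CD31, then count tagged neurons, using vessels and reporter-negative tissue as controls. I will score sympathetic ganglia separately. Stellate neurons should be negative, which says nothing about sensory cells.

The deciding experiment is identical illumination with the same allele under Tie2-Cre (JAX 008863), which spares dorsal root neurons but also targets blood lineages. I must confirm endothelial channel expression in both lines. If only the Cdh5 mice respond, neurons are implicated, though endothelium could still participate.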